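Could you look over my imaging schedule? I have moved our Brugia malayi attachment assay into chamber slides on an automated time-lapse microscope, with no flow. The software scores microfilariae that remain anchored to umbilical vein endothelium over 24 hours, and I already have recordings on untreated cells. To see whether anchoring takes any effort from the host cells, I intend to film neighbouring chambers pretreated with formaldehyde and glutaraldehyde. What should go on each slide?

Include live, azide-treated and coated cell-free chambers in matched serum. Aldehydes can boost attachment tenfold or more however you count it, so reserve fixed chambers for studying surface modification. Experience varies between labs, so check for that boost on your slides.

Apply the lowest inactivating sodium azide dose to unfixed cells for two hours at 37°C, then rinse five times with warm phosphate-buffered saline. Because cells can recover, confirm inactivity and coverage before and after filming, along with normal worm movement. Anchoring equivalent to that in live chambers indicates that ongoing endothelial metabolism is unnecessary.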